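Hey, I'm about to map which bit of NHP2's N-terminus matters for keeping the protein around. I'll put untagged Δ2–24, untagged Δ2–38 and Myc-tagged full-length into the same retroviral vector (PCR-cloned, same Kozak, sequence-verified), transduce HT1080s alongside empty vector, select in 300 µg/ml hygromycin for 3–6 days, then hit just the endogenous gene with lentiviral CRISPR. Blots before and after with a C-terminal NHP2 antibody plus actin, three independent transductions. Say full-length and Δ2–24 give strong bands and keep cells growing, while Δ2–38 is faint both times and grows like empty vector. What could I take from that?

The most useful comparison is between your two truncations. Both are untagged, both retain the C-terminal epitope, and they differ by only 14 residues. Both should also run below endogenous NHP2, so you can read them before the knockout. Since Δ2–38 is already faint then, its low level isn't a consequence of cells becoming sick.

Could that construct just be poorly transcribed? It has the same promoter, backbone and Kozak sequence as the others, its sequence is verified, and hygromycin selects for cells with an active provirus. Each pool averages over many integration sites, and three independent transductions make bad luck unlikely. Removing just 42 more coding nucleotides than in the well-expressed Δ2–24 would have to cripple the transcript, and an in-frame deletion gives little reason to expect that. By contrast, there is a ready explanation at the protein level. The longer deletion reaches from the flexible tail to the start of the folded core, and NHP2 that folds or assembles poorly is likely to be cleared.

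The growth results agree with the blots. Δ2–24 supplies enough working protein to replace the endogenous gene, while Δ2–38 does no better than empty vector. Its scarcity is enough to explain that failure, so you needn't invoke a separate function for the missing segment.

You can conclude that residues 2–24 are dispensable for NHP2 accumulation and for supporting HT1080 growth, and that additionally removing 25–38 largely abolishes both. That maps the stretch needed to keep the truncated protein around to residues 25–38, most likely because it stabilises the fold or its assembly with partners. Smaller deletions or substitutions across that stretch would narrow it down.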